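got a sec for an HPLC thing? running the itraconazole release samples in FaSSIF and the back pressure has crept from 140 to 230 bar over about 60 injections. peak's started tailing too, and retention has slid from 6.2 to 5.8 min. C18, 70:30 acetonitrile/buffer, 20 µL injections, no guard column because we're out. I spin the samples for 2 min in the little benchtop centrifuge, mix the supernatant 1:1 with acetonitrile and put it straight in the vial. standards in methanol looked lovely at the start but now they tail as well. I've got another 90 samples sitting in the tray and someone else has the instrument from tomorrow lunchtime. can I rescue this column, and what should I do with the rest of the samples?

Probably, yes. It sounds like fine particles on the inlet frit plus lecithin buildup, and the tailing standards point to the column. Pause the sequence and briefly check the pressure without the column to exclude a system blockage.

- Disconnect the detector and, if the manufacturer allows, reverse the column. At half flow, flush to waste with 90:10 water/acetonitrile to remove salts, then acetonitrile, then isopropanol, about 20 column volumes each. Slow down for the viscous isopropanol.
- Return through acetonitrile and unbuffered 70:30, then equilibrate in fresh mobile phase in the normal direction. Run five standards. If tailing persists despite normal pressure, suspect a void and borrow another C18.
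- Meanwhile, spin the 90 samples in capped tubes at 15,000 g or so for 10 minutes, or use 0.2 µm PTFE filters after checking recovery. Adding acetonitrile can precipitate material after your first spin.
- Inject 10 µL if sensitivity allows, with a standard every ten samples and a wash every 20–30. At ten minutes each, you need 15 hours plus those extras, so run the key samples first. Refrigerate any leftovers, capped and dark, and warm and mix before injecting.

Rerun earlier samples where the standards had drifted. Also, any drug particles surviving that short first spin will have dissolved in the acetonitrile and can inflate your results, so next time clarify thoroughly before diluting as well.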